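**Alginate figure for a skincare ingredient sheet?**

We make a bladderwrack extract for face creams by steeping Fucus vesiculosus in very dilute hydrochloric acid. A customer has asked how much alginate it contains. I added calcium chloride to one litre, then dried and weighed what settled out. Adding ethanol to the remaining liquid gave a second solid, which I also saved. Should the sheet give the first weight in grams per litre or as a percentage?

**Accepted answer**

That weight cannot be listed as alginate in either unit. Calcium solids from mild acid extracts may carry more fucose than mannuronic acid and weigh several times, even ten times, their alginate content. Data are scant, so test your own extract.

Have both solids washed, dried, weighed, hydrolysed and analysed for sugars, because some alginate may precipitate only with ethanol. Request an alginate recovery control. For each solid, multiply its weight by the combined, recovery-corrected mannuronic and guluronic acid mass fractions, then by 0.907. List the total as recovered alginate per litre.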